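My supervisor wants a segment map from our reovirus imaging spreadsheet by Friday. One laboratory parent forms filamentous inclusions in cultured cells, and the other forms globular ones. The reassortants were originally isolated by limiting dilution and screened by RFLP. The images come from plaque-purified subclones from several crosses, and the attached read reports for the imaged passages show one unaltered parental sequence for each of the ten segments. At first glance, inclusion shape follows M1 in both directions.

The question I need to settle is whether the genotype columns describe the viruses that went onto the coverslips. If they rested only on the original dilution and digests, I could not be sure. Such stocks can retain both parental copies of a segment or carry substitutions that no restriction site reveals, and I would have to sequence them and test newly purified clones.

Here, though, the imaged material was already purified and examined at the level of reads. It showed neither a second version nor a departure from the parents, and it represents several crosses. How the isolates were first screened no longer matters, so I have no reason to order more bench work.

I will do the ordinary analysis. For each segment, I will count filamentous and globular isolates by parental origin, treating sibling subclones as one isolate. I will then check that no other segment happens to share the inheritance pattern of M1. If M1 alone sorts the shapes consistently, Friday's map will assign the trait to it.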